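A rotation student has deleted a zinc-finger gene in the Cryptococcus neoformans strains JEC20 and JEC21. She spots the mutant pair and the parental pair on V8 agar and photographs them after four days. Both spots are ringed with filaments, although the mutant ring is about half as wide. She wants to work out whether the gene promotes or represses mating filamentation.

Consider how a ring forms. Roughly, its width is W = v × (e − s), where v is the average extension rate, s is the start time, and e is when growth stops or is photographed. Losing a repressor should reduce s. If it also reduces e or v, W can shrink. Thus a mutant can filament by about 8 hours and still have the narrower ring, although why this happens is unproven.

One width cannot determine three unknowns, so she must observe onset directly. That requires separated cells and an early look.

She should dilute equal, count-matched mixtures as far as wild-type filamentation allows, run them down slides filmed with V8, and incubate them moist at 26°C under shared lighting. At about 8, 18 and 44 hours, she calculates F = filaments ÷ microcolonies in similarly sparse interior fields. Edges are recorded separately because their early advantage can vanish.

Earlier onset with higher F means repression, and later onset with lower F supports promotion. Findings differ among labs, so she should test whether this holds for her gene by seeing if overexpression reverses the effect.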